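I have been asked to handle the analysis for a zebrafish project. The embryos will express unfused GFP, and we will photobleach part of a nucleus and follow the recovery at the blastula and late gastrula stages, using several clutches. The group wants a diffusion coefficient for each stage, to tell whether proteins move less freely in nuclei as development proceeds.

What would make those numbers comparable? Nuclear size changes with development, and GFP travels a fair distance while the laser is still on. An instant-bleach formula for an unbounded medium handles neither. My main job is therefore to simulate the bleach as we really perform it, with our timing and each stage's nuclear outline.

The stakes are clear for EYFP in cultured feline kidney cells. There, simulation with an optional slow pool raises estimates about two- to threefold. The simple formula can also put two conditions about 1.5-fold apart when a shared fast coefficient, plus a few percent of slow molecules in one, reproduces both. I don't know whether embryos do this. Even in a single cell line, only some labs find a slow pool, so each stage needs its own check.

My order of work will be as follows.

1. I'll save the bleach region, bleach duration and frame times, and trace the nuclei.
2. I'll fit the simulation with one component, then plot data minus fit for each clutch, looking at the beginning and the tail.
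3. I'll record purified GFP in viscous solution too. If that misfits, I have an imaging or modelling fault to repair first.
4. If the embryos fit well, I'll stop at one component, without claiming to have excluded a pool.
5. If the control fits but nuclei deviate the same way in independent clutches, I'll try two components, seeded with 96% at 50 µm²/s and 4% at 1 µm²/s. The second stays only if the deviation goes.

Success at that last step wouldn't tell me the mechanism, since chromatin impeding all the GFP could fit as well. Nor would matching fast coefficients prove that most molecules move as before. If I need two components, I'll give the group separate stage comparisons for fast coefficient and slow fraction. Otherwise they get one simulated coefficient per stage.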